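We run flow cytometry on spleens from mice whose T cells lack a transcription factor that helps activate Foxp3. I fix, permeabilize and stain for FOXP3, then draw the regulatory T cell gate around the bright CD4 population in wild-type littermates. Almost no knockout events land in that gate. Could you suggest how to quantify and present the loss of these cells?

First establish that you could see them. Removing an activator may lower FOXP3 per cell, so surviving cells could miss a gate drawn on bright wild types.

Compare fixation and permeabilization conditions on knockout cells, judging dim signal against a fluorescence-minus-one control and a stained FOXP3-negative population. Apply the best protocol and one gate to both genotypes. Cross-check with a lineage reporter or additional markers, remembering that CD25 can fall along with FOXP3. Present cell numbers and intensity separately. Until then, say only that few FOXP3-positive cells were detected.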